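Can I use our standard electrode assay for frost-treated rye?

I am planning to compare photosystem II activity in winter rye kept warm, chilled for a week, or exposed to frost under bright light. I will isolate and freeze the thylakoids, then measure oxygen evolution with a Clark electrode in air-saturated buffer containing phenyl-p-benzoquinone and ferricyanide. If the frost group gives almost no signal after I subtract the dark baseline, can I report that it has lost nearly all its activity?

The standard assay equates the dark-corrected signal with production, which fails if the membranes also consume oxygen in the light. Freeze-thawed conifer thylakoids can do this despite acceptors, particularly in early spring, making working photosystem II look dead. For cold-stressed rye it is a risk to check, and the benefit of removing oxygen, established in Scots pine, cannot be assumed.

Split preparations from all three treatments, including the warm control, into paired aliquots with acceptors in both. Run one in air as usual. For the other, bubble nitrogen through the buffer until the signal is zero, add the thylakoids, and bubble for about 8–10 seconds more to regain zero. Stop the gas, seal, and illuminate exactly as for its partner. Do a few repeats.

Oxygen is interfering if the air traces run lower, turn downward or go negative. If the pairs match throughout, stay with air and read the weak frost signal as low activity. If they differ for any treatment, purge every sample and base your comparison on those net values.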